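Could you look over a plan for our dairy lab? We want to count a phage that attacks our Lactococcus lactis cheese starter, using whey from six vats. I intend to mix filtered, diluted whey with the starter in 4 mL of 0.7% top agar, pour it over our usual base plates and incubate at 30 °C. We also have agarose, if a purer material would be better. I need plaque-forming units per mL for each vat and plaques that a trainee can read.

Settle the top layer before you plate all six vats. Concentrated gels slow the diffusion of phage through a lawn. For T5-like phages on E. coli in thick layers, 0.5-0.75% agar gives far smaller plaques than 0.3% agar, and titers two- to fourfold lower. Your dairy phage in 4 mL may be undercounted too.

Purity is no reason to switch. At 0.2-0.3%, agarose leaves those coliphages with plaques at most half as wide as in agar, and about a third fewer of them.

Make one dilution series from a whey sample that contains the phage. Plate it in triplicate in four overlays: your 0.7% agar, 0.3% agar, 0.2% agar and 0.3% agarose. Use the same starter culture, 4 mL volume and 30 °C incubation throughout, and give the softest plates extra setting time. Find the highest count and the point where further softening adds nothing.

Keep your recipe if it equals the softer ones and your trainee can read it. Otherwise run every vat in 0.3% agar, unless another overlay clearly beats it.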